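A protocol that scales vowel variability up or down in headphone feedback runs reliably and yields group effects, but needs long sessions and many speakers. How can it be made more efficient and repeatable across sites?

I'd start by using your existing data to find the shortest protocol that keeps the effect. Resample speakers, truncate their sessions, and plot power against total recording time. Variability is expensive to estimate: an SD from 20 independent tokens is uncertain by about 16%, and one from 50 by about 10%.

Then I'd make these changes, in order.

1. Concentrate trials on two or three words, such as "bed" and "bad". Start with about 50 baseline and 100 exposure tokens per word, keeping a generous baseline because it sets both the scaling centre and your reference.

2. Keep only the contrast you need, usually one scaling level against normal feedback. Test both within speakers, on counterbalanced days about a week apart, because effects can carry over.

3. Reduce measurement noise. Tune LPC order for each speaker, hold it across conditions, prompt a consistent duration and loudness, and review outliers blind.

4. Check the centre. An inaccurate median turns scaling into a constant shift, so discard warm-up trials, calculate it with the online tracker, and log the perturbation requested.

5. Measure the scaling delivered. Scaling down can fall well short even when scaling up is accurate, because tracking and filtering errors rival the small deviations being removed. Track microphone and headphone recordings offline, and divide mean heard distance from the baseline median by mean produced distance. The shortfall may vary by rig, so pilot gains of 1 and 0, and raise the gain from 0 only if the ratio is clearly below your target.

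6. Model trial-level dispersion, with speaker-specific effects and a term for time. Prespecify one primary window, such as the first 50 ms, which precedes auditory feedback corrections.

7. Give every site the same versioned software, microphone, headphones and instructions. Match speech and masking levels, and measure microphone-to-earphone delay physically, aiming for under about 30 ms.

8. Have each site play the same recordings through its rig, compare those ratios, and run two or three pilots before enrolling. Run every condition at every site and analyse centrally.

If truncation kills the effect, it probably needs the exposure time, so keep the session length and save speakers through a sequential design with preset stopping rules. Before committing, retest about 15 people for a rough check of repeatability. A reliable group effect can coexist with unstable individual scores, which matters if you plan correlations.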